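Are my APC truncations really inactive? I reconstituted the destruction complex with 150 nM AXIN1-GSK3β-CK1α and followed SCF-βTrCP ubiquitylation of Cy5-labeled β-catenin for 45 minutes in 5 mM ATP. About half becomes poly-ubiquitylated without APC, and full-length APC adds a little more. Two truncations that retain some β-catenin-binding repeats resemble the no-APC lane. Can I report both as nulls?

You cannot tell yet. With half the substrate converted without APC, stimulation is capped at twofold, which can hide partial activity. Add about 5 µM CHIR-99021 to every comparison tube before ATP, and stop at 30 minutes. At your ATP concentration, this only slows GSK3, and the no-APC reaction suffers most. Expect wild-type stimulation of up to roughly sixfold. The best dose may differ in your hands, so check 0 to 20 µM with and without full-length APC. Then express each truncation's gain over no APC as a fraction of the full-length gain.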